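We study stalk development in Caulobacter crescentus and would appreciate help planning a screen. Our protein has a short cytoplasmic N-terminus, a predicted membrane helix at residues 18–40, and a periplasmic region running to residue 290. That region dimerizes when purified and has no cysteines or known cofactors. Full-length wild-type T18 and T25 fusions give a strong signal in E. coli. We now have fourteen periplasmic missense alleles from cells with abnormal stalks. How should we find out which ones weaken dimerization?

Run the screen with the periplasmic region expressed in the reporter's cytoplasm. Your existing fusions show an interaction, but anchored constructs can stay positive for every allele and conceal real defects. Your domain is a good candidate because it pairs without the helix and needs no disulfides or known cofactors.

1. Clone approximately residues 40–290, omitting the tail and anchor. Add no signal peptide. Retain the stretch next to the membrane, which may contribute to the interface.
2. Place T18 and T25 at the N-terminal end, where the helix used to be, and introduce each allele into both plasmids.
3. Test wild type against empty vectors. Start with overnight spots at 30°C on 40 µg/mL X-gal and 100 µM IPTG. You need a strong signal, and if there is none, switch to full-length crosslinking.
4. Score the mutants alongside wild type on the same plate.
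5. Make full-length versions in parallel for comparison and for testing membrane partners. Normal color from these does not cancel a defect in the free domain.
6. Immunoblot every negative fusion, since an unstable protein also gives a white spot.
7. Verify some affected and unaffected alleles in cells using the full-length protein. In a cysteine-free background, introduce one interface cysteine within about 8 Å of its counterpart, with a more distant site as a negative control. Check that these variants keep their original stalk phenotypes. Treat with 200 µM bismaleimidoethane for 15 minutes on ice, quench, and compare dimer bands with wild type. A fainter band can reflect either dissociation or a changed conformation.

The approach rests on qualitative evidence from a single protein, so step 7 is your check that it transfers to yours. Assess function independently, because a looser dimer could be either overactive or inactive.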